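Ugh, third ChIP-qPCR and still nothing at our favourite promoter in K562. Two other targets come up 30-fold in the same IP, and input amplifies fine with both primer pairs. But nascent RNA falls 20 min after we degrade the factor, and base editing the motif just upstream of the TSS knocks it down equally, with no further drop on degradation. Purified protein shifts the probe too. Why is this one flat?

It's very probably a direct target that your ChIP can't see, as even good ChIP misses some occupied sites. The fast response, gel shift and lack of any further drop after editing all point to action through that motif, and your controls argue against a bad IP or primers. My first guess is that neighbouring proteins at the TSS hide the epitope or obstruct crosslinking, though that is unproven. Next would be binding that is too brief or awkwardly positioned for formaldehyde to capture.

Skip a fourth identical run, and check ENCODE for K562 ChIP-seq of your factor. Then compare your antibody with one against a distant epitope (your degron's tag may provide one), each with and without 2 mM DSG for 30 to 45 minutes before 10 minutes in 1% formaldehyde. Rescue by the antibody suggests masking, while rescue by DSG suggests poor capture. Recheck shearing, since double fixation toughens chromatin, and keep the amplicon within about 100 bp of the motif.

Staying flat still wouldn't exclude binding. Try native CUT&RUN on about 500,000 cells, then a Dam or MNase fusion, which needs no antibody. Use degraded and base-edited cells as negatives, because even threefold enrichment is persuasive if it vanishes in both. Just check that your primers avoid the edited bases. If the motif has adjacent pyrimidines, UV footprinting (CPD-seq with targeted capture) also avoids crosslinking and antibodies. Look for a damage difference between irradiated cells and irradiated naked DNA that disappears on degradation.

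I wouldn't hold up a paper for this peak. Your functional evidence already makes a stronger case for direct regulation than ChIP alone would.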